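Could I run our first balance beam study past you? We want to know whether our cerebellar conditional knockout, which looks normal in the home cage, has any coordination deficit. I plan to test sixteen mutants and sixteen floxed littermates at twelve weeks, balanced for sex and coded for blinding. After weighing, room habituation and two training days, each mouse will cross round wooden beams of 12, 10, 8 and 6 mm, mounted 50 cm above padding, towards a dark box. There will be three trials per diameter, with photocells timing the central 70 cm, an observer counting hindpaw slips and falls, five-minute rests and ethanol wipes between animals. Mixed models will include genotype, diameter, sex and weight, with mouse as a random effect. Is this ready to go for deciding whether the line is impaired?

A mouse that looks normal in its cage probably has a subtle deficit at most, so I first wonder whether this task is demanding enough. Round beams down to 6 mm should be, and the wider ones offer room for separation if both groups struggle on the narrowest. Training and the goal box reduce hesitation, rests limit fatigue, and weight is modelled. A fixed beam order would mix diameter with practice, but both genotypes share that order, so their overall comparison stands.

Next I ask how an impaired mouse could produce reassuring numbers. Slip counts assume that the animal walks with its hindpaws on top of the beam. On thin, round wood, an unsteady mouse can instead lower its belly, clasp the sides and pull itself along with its forelimbs. It may then register fewer slips than a healthy littermate walking upright. Crawling might show up as slowness, but photocells cannot distinguish it from pausing, so slow crossings with few slips could be dismissed as reluctance. Similarly, an early fall leaves few slips and no crossing time. Since even the widest beam is fairly narrow, these behaviours could affect the whole series while the controls perform normally.

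I also notice that floxed littermates do not control for Cre itself. That limits attributing a deficit specifically to the deleted gene, to a degree that depends on the driver. It does not prevent this first study from establishing whether these animals are impaired relative to their littermates.

I would run the study with one precaution, which is to classify every trial, ideally from video, as upright walking, clasping or dragging, or failure to cross. That classification should be a predefined outcome, with slips interpreted only for walking trials. I cannot say that these mutants will crawl, but it is plausible enough on these beams to risk hiding a deficit. I am fairly confident that the rest of the design can stay as it is.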